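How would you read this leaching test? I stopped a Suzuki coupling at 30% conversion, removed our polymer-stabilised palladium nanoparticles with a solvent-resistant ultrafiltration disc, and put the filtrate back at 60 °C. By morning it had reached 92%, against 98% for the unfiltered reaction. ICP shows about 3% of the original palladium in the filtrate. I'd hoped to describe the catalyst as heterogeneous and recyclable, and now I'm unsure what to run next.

Your filtrate contains active palladium, and the likeliest reading is that the nanoparticles act as a reservoir for a soluble catalyst. That is common in Suzuki couplings, where 3% of the charge can be plenty. I wouldn't call it heterogeneous, although it may still be recyclable. The main alternative is that small particles passed through or around the disc.

I'd run these in order:

1. Check the filtration. Pass fresh catalyst in the reaction solvent through a new disc and measure palladium by ICP. A similar 3% suggests particle passage or soluble palladium in your stock, so try a tighter membrane and prewash the catalyst. Much less points to leaching during the reaction.

2. Repeat the split test with time points, filtering at 60 °C and replacing any solid base removed. Similar rates in both halves would mean the filtrate accounts for most of the activity, which overnight conversions cannot show. Include a catalyst-free blank with a new vial and stir bar.

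3. Run five reuse cycles, comparing initial rates and measuring palladium in each filtrate and product. Final yields can hide substantial deactivation.

4. Compare fresh and used catalyst by TEM, since particle growth would fit dissolution and redeposition.

I'd skip the mercury test, which can poison molecular palladium too. Do measure leaching after full conversion and cooling, because palladium often redeposits once the aryl halide is gone. If reuse holds up, you can describe it as a recoverable nanoparticle precatalyst and report the loss per cycle.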